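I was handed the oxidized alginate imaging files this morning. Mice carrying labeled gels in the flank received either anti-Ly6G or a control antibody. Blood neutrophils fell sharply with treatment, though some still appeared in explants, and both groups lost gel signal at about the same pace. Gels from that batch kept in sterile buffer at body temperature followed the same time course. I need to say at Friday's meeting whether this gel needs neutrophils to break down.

These curves arise as polymer chains break and labeled fragments leave the implant, so overlapping curves mean that whatever breaks the chains kept working during depletion.

Could that be the leftover neutrophils? I would worry about it with an oxidation-sensitive gel such as hyaluronic acid, where a few cells might supply all the oxidant needed. There I would want oxidase-deficient hosts, and ablation followed by recovery, before calling neutrophils unnecessary.

But this batch disappears just as quickly in sterile buffer, with no cells present. That fits the chemistry, since oxidized alginate degrades by hydrolysis, and "oxidized" only describes how it was prepared. Water already accounts for the pace of loss, leaving no missing activity to attribute to surviving cells.

I will do the ordinary comparison. I will normalize each implant to its early baseline, find the time to 50% signal, and estimate the group difference with a confidence interval, treating each mouse as one observation. On Friday I will show those curves beside the buffer curve and say that this gel does not need neutrophils to break down.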